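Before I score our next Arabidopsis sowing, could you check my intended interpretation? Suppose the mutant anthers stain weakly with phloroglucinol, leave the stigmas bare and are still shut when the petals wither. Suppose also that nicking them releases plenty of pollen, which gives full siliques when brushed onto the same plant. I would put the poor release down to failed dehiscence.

The abundant, seed-setting pollen inside anthers that outlast the flower unopened settles this. Weak staining can suggest the wrong cause when anthers actually open and most grains abort, as happens in cand1-3. Your case covers both points directly: withering flowers are well past the normal time of opening, and full siliques show that the trapped grains work.

Photograph the closed anthers beside wild type of the same age, record the seed set from hand pollination, and maintain the line that way. Report failed dehiscence as the cause of poor release.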